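Finding vein transcripts in lung cells sorted by the capillary label Aplnr-CreER, a hasty reader would conclude that mouse capillaries express them. In fact, the label also marks some vein and artery cells.

Likewise, abundant hormone RNA in placental cells captured with HLA-G beads can come from accompanying fragments of the placenta's surface, which stain weakly for HLA-G and may also get trapped. Each time, material selected with a supposedly exclusive tag includes a second source.

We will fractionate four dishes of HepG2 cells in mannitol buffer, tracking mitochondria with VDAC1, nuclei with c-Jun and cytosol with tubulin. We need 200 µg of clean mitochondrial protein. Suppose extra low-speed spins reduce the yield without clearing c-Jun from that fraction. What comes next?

Our evidence of origin is again a lone tag, which pools everything carrying it.

- **Tag:** c-Jun matches the lung label and HLA-G.
- **Presumed source:** nuclei match the wanted cells.
- **Overlooked source:** mitochondria match the other vessels and the fragments.

We would therefore overestimate nuclear material. Unlike those intruders, though, this source is the thing we want, so further separation won't help.

HepG2 mitochondria are known to contain c-Jun and Jun-D, and neither band demonstrates contamination. Stop spinning and blot 15–20 µg of each fraction for histone H3, checking that the nuclear signal is strong. Keep mitochondria with negligible H3, enriched VDAC1 and faint tubulin. If H3 plainly survives the spins, homogenize the next batch more gently.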